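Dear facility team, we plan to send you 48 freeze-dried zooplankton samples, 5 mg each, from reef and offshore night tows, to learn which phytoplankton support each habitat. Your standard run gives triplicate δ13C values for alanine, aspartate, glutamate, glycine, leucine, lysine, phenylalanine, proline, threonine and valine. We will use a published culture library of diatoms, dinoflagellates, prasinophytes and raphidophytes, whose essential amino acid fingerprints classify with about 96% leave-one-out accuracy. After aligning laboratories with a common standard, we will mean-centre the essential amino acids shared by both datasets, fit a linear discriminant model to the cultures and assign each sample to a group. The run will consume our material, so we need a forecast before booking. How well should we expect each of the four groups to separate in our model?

My first thought is to expect something near 96%, but that accuracy belongs to the amino acids used to earn it. Our run supplies five essential ones: leucine, lysine, phenylalanine, threonine and valine. It omits isoleucine, a common ingredient of these fingerprints, and your library may lack lysine. You could be left with four.

Would that matter? Mean-centring removes one dimension, so four amino acids leave three, enough in principle to separate four groups. But if isoleucine carries the contrast between two groups, they could merge while the others stay distinct. Centring on a different set also shifts every remaining value. Neither triplicates nor a common standard can restore the missing information, and I can't tell which pair might suffer without the culture values.

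I worry less about laboratory offsets, which your standard addresses, or trophic alteration, since essential amino acids generally reach consumers with little carbon isotope change.

Suppose, though, that your samples came back neatly assigned. Would that prove the source? The model must choose one of its four groups, even for a mixed diet or one based on cyanobacteria or haptophytes, both plausible in your waters. Different diets could therefore receive the same label, hiding a real habitat difference.

I expect useful separation overall, probably below 96%, with a real risk that at least one pair overlaps. I am confident that the published figure cannot serve as your forecast, but unsure how much you will lose.

Before booking, I would refit the library using only the shared amino acids, re-centred on that set, and read each group's accuracy from the leave-one-out confusion matrix, keeping replicate cultures together. That costs no material, and if a group you need collapses, ask us about adding isoleucine first. I would then treat those accuracies as a best case for zooplankton, leaving samples outside the culture clusters unassigned.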